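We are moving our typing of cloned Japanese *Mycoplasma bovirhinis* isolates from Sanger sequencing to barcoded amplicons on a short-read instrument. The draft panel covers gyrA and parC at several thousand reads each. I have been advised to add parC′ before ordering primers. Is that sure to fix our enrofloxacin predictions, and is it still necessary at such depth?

Adding it will close a large gap, though no genotype guarantees the MIC of every isolate. In Japanese isolates, expect to find roughly twice as many double mutants. The additional ones have their Ser80 change only in the divergent homolog parC′, and with a GyrA Ser83 change they show high enrofloxacin MICs despite wild-type ParC.

Depth cannot substitute for the extra target. Your instrument sequences what the PCR supplies, so thousands of ordinary parC reads say nothing about a homolog that was never amplified.

Here is how I would set it up:

1. Amplify gyrA, parC and parC′ in separate reactions with specific primers, then pool the products under each isolate's barcode.
2. Run PG43T as the parC control and HAZ2616 as the parC′ control, along with water.
3. Map reads to three references, keeping the two homologs apart.
4. Call GyrA position 83 and position 80 of each homolog, by *E. coli* numbering.

Order the third pair now, and have the pipeline flag low enrofloxacin susceptibility whenever a Ser83 change accompanies either Ser80 change.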